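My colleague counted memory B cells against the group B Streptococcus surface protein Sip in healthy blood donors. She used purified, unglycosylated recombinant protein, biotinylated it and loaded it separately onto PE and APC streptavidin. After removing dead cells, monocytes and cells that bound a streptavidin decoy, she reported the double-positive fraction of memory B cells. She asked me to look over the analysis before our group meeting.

Keep the gate requiring both antigen colours and no decoy signal, because it removes cells that bind a fluorochrome or streptavidin. That gate falls short with group B Streptococcus capsule probes, whose sialic acid can attach to Siglecs on unrelated B cells in both colours. Those probes call for an anti-Siglec-9 pre-block. Her antigen, however, is an unglycosylated protein, so it has no sialic acid for a Siglec to bind. I told her that the usual controls suit this experiment and that she can present the frequencies as calculated.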